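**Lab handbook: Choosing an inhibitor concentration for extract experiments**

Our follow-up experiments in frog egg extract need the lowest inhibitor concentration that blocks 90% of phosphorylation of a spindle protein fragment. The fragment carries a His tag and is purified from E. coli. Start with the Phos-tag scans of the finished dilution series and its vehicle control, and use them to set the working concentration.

Dividing each endpoint by the vehicle endpoint is customary, but phosphate attached in E. coli would masquerade as uninhibited activity and inflate your dose.

1. Check the stock for a phosphatase-sensitive slow band. Even nonkinase fragments can carry one, and its frequency is poorly known.
2. If present, apply untagged alkaline phosphatase, then repurify on Ni-NTA, because carryover opposes kinases.
3. Rerun the series with time-zero samples, since dephosphorylation may be incomplete.
4. Calculate f = slow/(slow + fast). Choose the lowest dose reducing f(end) − f(zero) to one tenth of the vehicle's gain.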